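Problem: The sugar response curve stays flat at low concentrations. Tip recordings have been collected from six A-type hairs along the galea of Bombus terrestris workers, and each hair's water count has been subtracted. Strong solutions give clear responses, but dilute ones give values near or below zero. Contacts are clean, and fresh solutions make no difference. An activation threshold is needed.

Likely cause: Hairs 4–6, counting from the tip, fire more to water than hairs 1–3. Dissolved sugars can suppress this firing, so subtraction removes background that is no longer present and hides real responses. Spike sorting cannot isolate the water spikes, and an additive position term cannot follow a background that changes with concentration. Skipping the blank would make water firing pass for sugar detection.

Remedy: Exclude hairs 4–6 and use hairs 1–3 from every animal. Count main-neuron spikes between 0.1 and 1.1 seconds after contact, omitting the extra spike in doublets shorter than 2.5 ms. Fit the unsubtracted counts with `spikes ~ concentration + (1|bee) + (1|bee:hair)`, treating concentration as a factor. Report the first level significantly above water after multiplicity correction, plus the preceding level.

Verification: The pattern is documented in only one subspecies, and the size of the threshold error is unknown. Compare water responses across all six positions, then use lactose, which does not stimulate the sugar neuron, to see how background firing declines with concentration.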